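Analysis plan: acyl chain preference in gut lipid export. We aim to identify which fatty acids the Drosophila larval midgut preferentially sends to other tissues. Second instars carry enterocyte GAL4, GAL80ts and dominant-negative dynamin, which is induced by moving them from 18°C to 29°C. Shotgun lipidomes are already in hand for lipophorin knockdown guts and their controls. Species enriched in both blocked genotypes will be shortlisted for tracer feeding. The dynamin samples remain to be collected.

Collect the dynamin guts about 6 hours after the shift. Droplets increase within 3 hours and fill most of the posterior midgut by 6, but are strongly reduced by 24, possibly because uptake also fails. A full day of induction could therefore remove true candidates from the shortlist or make them appear depleted.

These timings rest on qualitative imaging, so we will first stain with Nile red at 0, 3, 6, 9, 12 and 24 hours on our diet. We will adopt the earliest time at which loading resembles lipophorin knockdown. Larvae will then be moved onto prewarmed food in staggered batches, alongside driver-only controls, so that induction time is equal at dissection.

Spare guts will be assayed for total triglyceride to scale the internal standard, and species will be normalised to polar lipid. A pool will enter the analysis only if stained siblings confirm retention. Because lipophorin knockdown retains lipid for much longer, we will compare species proportions as well as totals before choosing fatty acids for tracing.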